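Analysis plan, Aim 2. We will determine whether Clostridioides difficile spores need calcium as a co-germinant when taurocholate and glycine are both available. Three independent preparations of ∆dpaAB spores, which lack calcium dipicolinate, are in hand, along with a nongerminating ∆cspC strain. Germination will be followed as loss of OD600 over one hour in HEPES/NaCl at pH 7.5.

The primary comparison will be no added calcium versus 2 mM CaCl2, both with 0.2% taurocholate and 50 mM glycine. Neither arm will receive chelator or resin treatment. Germination appears to need low-micromolar calcium, probably as a cofactor, whereas co-germinant activity takes hundreds of micromolar to millimolar. A depleted baseline would lose both functions and make the signal look essential.

Depletion will be analyzed separately. We will titrate EGTA from 0 to 50 µM, sampling densely between 2 and 10 µM, and select the lowest dose that largely blocks germination. At that dose we will compare no addition, EGTA, equimolar CaCl2, and both.

OD loss beyond ∆cspC settling without added calcium will mean the signal is dispensable. Weak responses will be confirmed by pro-SleC cleavage. Inhibition with at least partial rescue will support a trace requirement, provided the matched calcium alone does not stimulate. If it does, that comparison will be reported as inconclusive.

We will not claim calcium independence. The cofactor interpretation remains tentative because no target is known and EGTA binds other metals.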